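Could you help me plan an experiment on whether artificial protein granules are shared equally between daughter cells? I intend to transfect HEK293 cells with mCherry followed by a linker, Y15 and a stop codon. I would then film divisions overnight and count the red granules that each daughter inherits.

Change the constructs first, or you may have nothing to count. Fluorescent proteins ending in Y15 cluster weakly, and even a well-assembled monomer can look diffuse.

Build Y15, glycine linker, mCherry, HA epitope, and co-express N-terminally tagged tetrameric Azami-Green, whose oligomerization makes granules visible. Expect it to recruit somewhat under half the mCherry, with wide variation. Check clustering by looking for lower fluorescence anisotropy than untagged mCherry gives, since diffuse red signal can include small clusters. Then score inheritance using the green scaffold granules, measuring red as their cargo.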